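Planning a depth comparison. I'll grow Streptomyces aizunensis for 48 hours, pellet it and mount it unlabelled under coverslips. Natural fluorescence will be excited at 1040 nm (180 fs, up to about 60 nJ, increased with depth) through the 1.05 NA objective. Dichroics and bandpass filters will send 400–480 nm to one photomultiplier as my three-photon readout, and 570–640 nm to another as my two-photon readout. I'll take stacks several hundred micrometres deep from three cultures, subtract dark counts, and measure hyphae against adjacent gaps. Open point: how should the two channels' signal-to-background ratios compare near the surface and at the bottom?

Two-photon fluorescence scales with intensity squared, and three-photon fluorescence with intensity cubed. As the focus goes deeper into a scattering pellet, more power is needed to maintain the signal, and the overlying hyphae begin to fluoresce. The cubic dependence suppresses this out-of-focus background much more strongly.

With unidentified fluorophores, could the channels mix the two processes enough to spoil the comparison? Two 1040 nm photons supply the energy of one at 520 nm, too little to produce appreciable emission at 400–480 nm, so blue fluorescence effectively requires three. The harmonics, at 520 and about 347 nm, miss both filters. Some three-photon emission could tail into 570–640 nm, but two-photon excitation is far more efficient for pigments absorbing near 520 nm and should dominate there. A small admixture would only narrow the difference between channels.

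Near the surface, both channels should show good and broadly comparable signal-to-background ratios, perhaps with a modest advantage for blue. At the bottom, the blue three-photon channel should have the clearly higher ratio. The orange-red ratio will fall as haze fills the gaps between hyphae, whereas the blue ratio should decline much more slowly. Blue may be dimmer and noisier at depth because its emission is more strongly attenuated, but that loss affects hyphae and adjacent gaps alike, so it should retain the better contrast while counts remain above the detector noise.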